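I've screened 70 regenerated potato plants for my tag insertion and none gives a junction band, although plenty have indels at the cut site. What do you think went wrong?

Probably nothing went wrong, and 70 plants is just too few. Targeted insertion often runs at 1% or less, and even at 1% you would find none half the time.

- Check the PCR first, using a synthetic junction diluted into potato DNA to about one copy per tetraploid genome. Test both junctions.
- Sequence your cultivar's alleles, since mismatches can defeat arms and primers.
- Confirm that the guide cuts within about 20 bp of the insertion site and cannot recut the tagged allele.

If those pass, put the donor on a geminivirus replicon, check for junctions in pooled callus, and screen about 300 shoots in pools of ten. With a T-DNA donor, a U6 promoter outside the right arm, reading back into it, may also help. That is uncertain in potato, so compare it with left-end and promoterless versions in callus first. If the gene is expressed in callus, a promoterless resistance marker linked to the tag by 2A would cut the screening considerably.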